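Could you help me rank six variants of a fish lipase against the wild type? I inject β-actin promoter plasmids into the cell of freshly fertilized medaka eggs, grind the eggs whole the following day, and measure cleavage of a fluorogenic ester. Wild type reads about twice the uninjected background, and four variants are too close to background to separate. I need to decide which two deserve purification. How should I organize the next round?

Your ranking needs more signal, and the best prospect is to change promoter and injection site together: use ef1αA and inject the yolk.

People aim for the cell because material moves poorly from medaka yolk into the embryo. Your extract, however, includes protein made outside the embryo. With ef1αA, yolk delivery gives around 3.5 times the activity of cytoplasmic delivery. Neither change is enough alone. The promoters perform alike in cytoplasm, and your β-actin plasmids would probably lose some activity in yolk. Capped mRNA offers no comparable gain.

1. Move all seven coding sequences into a Ds plasmid under ef1αA. Fuse them to luciferase-EGFP, after checking that wild-type lipase tolerates the tag.
2. Prepare each at 10 ng/µL with 100 ng/µL Ac transposase mRNA. Doubling the DNA costs eggs without adding expression. Keep the Ac, since the effect of dropping it is unknown.
3. Set one-cell eggs in wells in any orientation and put 2–4 nL inside the yolk.
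4. Inject a quarter more eggs per variant, expecting about a third to die.
5. Hold them at 28°C and collect at one day, before activity declines. Nearly all survivors should glow, chiefly in the yolk.
6. Homogenize 40 fluorescent eggs, yolk included, per 50 µL of buffer. Clear the extract and assay it beside uninjected controls.
7. For each lysate, calculate (lipase activity − uninjected background) ÷ luciferase activity. Express this relative to wild type and rank the variants across independent clutches. This keeps a well-expressed variant from passing for a better catalyst.

The yield advantage has narrow support and may differ for a lipase. Before recloning everything, try wild type under both promoters at both sites. Judge by activity per unit of total protein, because the share of glowing eggs stays high even when yield is poor.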